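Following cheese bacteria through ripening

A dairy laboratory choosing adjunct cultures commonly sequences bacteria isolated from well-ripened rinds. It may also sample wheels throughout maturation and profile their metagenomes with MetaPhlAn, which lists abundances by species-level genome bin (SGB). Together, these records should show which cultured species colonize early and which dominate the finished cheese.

Each isolate must first carry the label that the profiler would give it. Its nearest whole-genome reference is only a prediction of that label, because marker detection can send all members of a bin to another SGB, even within the same database. A successful colonizer may thus seem never to grow.

Assign tentative bins with FastANI against that database's centroids, requiring identity above 94% and aligned fraction above 30%. These thresholds come from gut bacteria and may suit rinds less well. Take every unassigned genome and several random members of every bin, or the entire collection if it numbers a few hundred. Simulate reads from each at tenfold coverage and the rind read length, then profile them exactly as the rinds were profiled.

Where a bin's tested members unanimously yield another SGB, transfer the whole bin. Where they conflict, test and assign every member. Confirmed labels remain, threshold failures take their profiler label, and genomes assigned by neither method are removed. Document both labels and join on the chosen identifier as printed. Isolates undetectable from their own reads have unknown ripening curves.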